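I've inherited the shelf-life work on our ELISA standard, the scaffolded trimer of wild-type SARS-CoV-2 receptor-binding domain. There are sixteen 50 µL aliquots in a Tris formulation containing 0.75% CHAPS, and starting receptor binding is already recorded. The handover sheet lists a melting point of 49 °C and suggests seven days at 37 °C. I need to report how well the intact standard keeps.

First I'll get a fluorescence melting curve in this exact formulation, then incubate 10–12 °C below its midpoint, before unfolding begins. I expect that to mean about 25 °C. The sheet's 49 °C is the detergent-free value, and 0.75% CHAPS appears to pull it down to around 37 °C, so the suggested hold would unfold half my standard straight away. That attribution isn't settled, and detergents push different proteins in different directions. I'll run a CHAPS-free sample alongside, and measure again whenever the protein or detergent changes.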